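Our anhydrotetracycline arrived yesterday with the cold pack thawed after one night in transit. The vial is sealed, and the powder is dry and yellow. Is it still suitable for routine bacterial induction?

Yes, go ahead and use it. Dry, sealed anhydrotetracycline tolerates a night at ambient temperature, and yellow is its normal color. It is much more vulnerable to light and to long storage in solution than to a thawed cold pack.

To get it ready:

1. Store the powder dry and dark at the label temperature, usually -20 °C. Let the vial reach room temperature before opening so that moisture doesn't condense inside.
2. Make a 1 to 2 mg/mL stock in ethanol or DMSO, following the supplier's solubility guidance. For a small vial, dissolving the entire contents is easier than weighing.
3. Keep small aliquots in amber or foil-wrapped tubes at -20 °C, where they generally last for months. A 100 µg/mL working stock is convenient, since 1 µL per mL of culture gives 100 ng/mL.
4. Use your established dose, or start at 100 ng/mL, with up to 200 ng/mL being common for full induction in E. coli. Shield cultures from bright light, and add it to agar only after cooling to about 50 °C.

The usual uninduced and induced samples in your first experiment are all the checking it needs.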